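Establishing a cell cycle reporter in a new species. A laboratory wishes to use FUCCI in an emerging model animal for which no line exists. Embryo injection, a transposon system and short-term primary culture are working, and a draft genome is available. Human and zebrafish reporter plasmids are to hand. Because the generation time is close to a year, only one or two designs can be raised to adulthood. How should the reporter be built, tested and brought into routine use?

Build a single transposon carrying the species' own Cdt1 and geminin degrons, and validate it in cells and injected embryos before raising anything. Degrons do not always transfer between species: the human Cdt1 reporter, for example, does not cycle properly in zebrafish.

1. Identify both genes in the draft genome and confirm them from embryo cDNA. Align them with the human and zebrafish proteins to choose N-terminal fragments. Start with the equivalent of human geminin residues 1 to 110, and try two or three Cdt1 lengths, retaining the PIP degron and omitting the licensing domains.
2. Fuse these to bright, distinct proteins such as mVenus and mCherry, ensuring nuclear localization. Join them with a 2A peptide so that they inherit together, and use a ubiquitous promoter already shown to work in your animal, or test CAG and a native ubiquitin promoter.
3. Compare the candidates with your human and zebrafish plasmids in primary culture. Film complete cycles to establish the color order, looking for reciprocal oscillation and abrupt geminin loss at the end of mitosis.
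4. Calibrate each color against a short EdU pulse, DNA content and phospho-histone H3. Pay attention to double positives, because PIP-based reporters can return in G2, giving both colors at G2/M as well as G1/S. This varies with construct and species, so check your movies for it. If there are two windows, a short pulse may label neither. Use one longer than G2 plus M but too short for labeled daughters to reach G1/S, then score unlabeled double positives as G1/S and labeled ones as G2/M. Image the fluorescence before the click reaction, or recover it with antibodies.
5. Inject the best designs and check several tissues for cycling, normal development and unchanged EdU incorporation. Judge them after early cleavage, when gap phases have appeared.
6. Raise the best design and one backup, with a few dozen founders each if space allows, since transmission and silencing vary.
7. Outcross the founders and keep two or three independent lines, aiming for single insertions. Repeat the calibration in F1 animals, including the adult tissue you will study, and freeze sperm if possible.

If a borrowed reporter passes the same tests, use it. If no Cdt1 fragment cycles cleanly, pair geminin with a constitutive nuclear marker. While the lines mature, mosaic founders and EdU can support pilot experiments.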